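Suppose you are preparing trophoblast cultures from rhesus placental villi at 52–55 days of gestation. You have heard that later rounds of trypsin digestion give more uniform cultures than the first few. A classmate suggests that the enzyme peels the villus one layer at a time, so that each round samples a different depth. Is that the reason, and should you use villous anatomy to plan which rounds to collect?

**1. Does peeling explain the difference?**

It might, but that has not been demonstrated. The early rounds could instead release so few healthy cells that a small, unusual population dominates the dish. Plan around the outcome, which is known. After Percoll and plating, rounds 4–8 give over 90% cytokeratin 7 (CK7)-positive, vimentin-negative trophoblasts, and rounds 1–3 give around 40%.

**2. Where would reasoning from anatomy lead you astray?**

Because stroma lies beneath the trophoblast, you would probably stop early to avoid it. Yet stromal cells, which stain for vimentin alone, are near 1% in cultures from either pool. Stopping would forfeit the better cells without reducing stroma.

What separates the pools is cells with both markers, which make up about half of the early culture and a few percent of the late one. Their identity is unknown, and they may be trophoblasts. A CK7 stain alone counts them as positive and makes the pools look equally pure.

**3. What should you do at the bench?**

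Mince the villi, wash in PBS and digest at 37 °C, collecting the supernatant after each round and returning the tissue to fresh trypsin. Use 0.1% for 10 min, then 0.2% for 10 min, both without agitation. Follow with six agitated rounds of 0.2% for 30 min each.

One suitable cleanup is to add serum to 10%, pellet at 1000 rpm for 5 min at 4 °C and resuspend in medium. Filter through four layers of gauze and two of nylon mesh, pellet again, and spin on a 30%/65% Percoll step gradient at 1600 rpm for 20 min. These speeds come without g-forces, so confirm separation in your rotor. Wash the interface cells, plate on collagen, and stain together for CK7, vimentin and nuclei at 24 h.

For these villi, make the working stock from rounds 4–8 only.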